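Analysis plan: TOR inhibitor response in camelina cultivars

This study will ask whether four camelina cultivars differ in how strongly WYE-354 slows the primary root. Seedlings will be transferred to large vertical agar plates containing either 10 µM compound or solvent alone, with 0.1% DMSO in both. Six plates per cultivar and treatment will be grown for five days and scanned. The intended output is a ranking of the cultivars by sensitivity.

Final root length accumulates from successive days of growth, and the drug may act on only some of them. In Arabidopsis, inhibition by 10 µM WYE-354 can disappear after one or two days, possibly through precipitation. A five-day total would then understate sensitivity and crowd the cultivars together. The evidence is narrow and may not extend to camelina, so a pilot will establish the time course.

Tips will be marked at transfer and daily, and the agar inspected for precipitate. Segments will be traced from the final scan. Each day's mean treated segment will be divided by that cultivar's mean solvent segment for the same day. Parallel AZD-8055 plates will provide a stable TOR inhibitor for reference.

The pilot will fix a single window for all cultivars. If the ratios return towards 1, it will cover only the early inhibited days. If inhibition persists steadily, total growth will be used.

Log growth within the window will be modelled on cultivar, treatment and their interaction, with a random plate effect. Cultivars will be ranked by treatment effect, with daily curves and recovery times reported alongside.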